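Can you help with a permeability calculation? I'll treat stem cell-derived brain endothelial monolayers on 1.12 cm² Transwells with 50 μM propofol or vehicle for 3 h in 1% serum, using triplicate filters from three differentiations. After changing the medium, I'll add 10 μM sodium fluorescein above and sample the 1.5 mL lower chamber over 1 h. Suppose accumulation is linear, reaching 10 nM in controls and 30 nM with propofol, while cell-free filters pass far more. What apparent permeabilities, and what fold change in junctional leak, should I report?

The straightforward reading is a threefold increase. Apparent permeability is the rate of tracer arrival divided by filter area and donor concentration. Controls accumulate 10 nM × 1.5 mL = 15 pmol in 3,600 s, and the donor contains 10,000 pmol/cm³. That gives 15/(3,600 × 1.12 × 10,000) = 3.7 × 10⁻⁷ cm/s. Treated filters accumulate 45 pmol, giving 1.1 × 10⁻⁶ cm/s.

This could mislead if the gradient ran down or the filter itself limited transport. Neither applies here. The lower chamber reaches only 0.3% of the donor concentration, accumulation is linear, and cell-free filters pass far more, so the monolayer supplies nearly all the resistance.

Calling the flux junctional also assumes that fluorescein mainly passes between cells. It can be carried by organic anion transporters, but it is charged at physiological pH and crosses membranes poorly, and you change the medium before adding it, removing most of the drug that might compete for transport. Paracellular leak is the reasonable interpretation.

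The simple reading holds. Report about **3.7 × 10⁻⁷ cm/s for vehicle and 1.1 × 10⁻⁶ cm/s for propofol, a threefold increase in junctional leak as measured by fluorescein**, averaging filters within each differentiation and giving the spread across the three differentiations.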